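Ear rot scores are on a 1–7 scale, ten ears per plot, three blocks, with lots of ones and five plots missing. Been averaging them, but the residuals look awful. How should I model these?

Use a cumulative link mixed model on the individual ear scores, which handles the ordered scale and all those ones. With R's ordinal package, fit clmm(score ~ treatment + block + (1|plot)), making score an ordered factor and plot IDs unique. The plot term stops ears counting as independent replicates.

Leave the five missing plots out, which is fine unless rot caused their loss. Merge sparse upper categories, and check proportional odds roughly with nominal_test on a clm fit without the plot term. Report predicted probabilities, such as scoring 4 or worse.

If a treatment scores all ones, its estimate will run away, so use brms with weakly informative priors. If scores above two are rare, a binomial mixed model of rotted versus clean ears is simpler.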